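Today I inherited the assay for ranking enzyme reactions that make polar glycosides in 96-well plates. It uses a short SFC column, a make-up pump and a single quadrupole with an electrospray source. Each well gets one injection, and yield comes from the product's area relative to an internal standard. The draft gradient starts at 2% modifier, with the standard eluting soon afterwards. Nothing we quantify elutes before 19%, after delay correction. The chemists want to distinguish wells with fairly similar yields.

I can see only one reason for starting at 2%, which is to retain the standard. But that sends my denominator into the source in almost pure CO2, where the spray may pulse. Having a make-up pump does not rule this out, and matching retention times say nothing about ion signal. With one injection per well, a randomly small standard peak would look like a better reaction.

Since none of the analytes needs the bottom of the gradient, I will start at 15%, four points under the earliest. That should save time on each plate as well.

I have only preliminary grounds for expecting an improvement, and this interface may behave well already. I will therefore inject one spiked reaction mixture six times from 2% and six times from 15%, then compare relative standard deviations for the standard, the products and their ratios. I also need the early products to stay resolved. If the standard lands in the solvent front, or dividing by it worsens precision, I will find one that elutes among the products.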